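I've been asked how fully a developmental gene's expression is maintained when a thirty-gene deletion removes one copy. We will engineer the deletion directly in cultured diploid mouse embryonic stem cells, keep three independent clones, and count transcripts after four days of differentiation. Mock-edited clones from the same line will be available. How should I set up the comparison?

A large deletion makes me think of fly embryos, where losing many genes can change more than the embryo's copy number. A carrier mother probably makes a different egg, and can raise expression of even a zygotic gene until partial compensation looks complete. There I would cross both ways and rely on the paternal deficiency.

That bias needs a mother who carries the deletion, however. Ours will first arise in a dish, and all the clones descend from the same embryo, so their maternal history is identical.

The ordinary comparison will do. I'll differentiate deleted and mock-edited clones together, divide their mean transcript counts, and report how far the ratio for this deletion lies above one half.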